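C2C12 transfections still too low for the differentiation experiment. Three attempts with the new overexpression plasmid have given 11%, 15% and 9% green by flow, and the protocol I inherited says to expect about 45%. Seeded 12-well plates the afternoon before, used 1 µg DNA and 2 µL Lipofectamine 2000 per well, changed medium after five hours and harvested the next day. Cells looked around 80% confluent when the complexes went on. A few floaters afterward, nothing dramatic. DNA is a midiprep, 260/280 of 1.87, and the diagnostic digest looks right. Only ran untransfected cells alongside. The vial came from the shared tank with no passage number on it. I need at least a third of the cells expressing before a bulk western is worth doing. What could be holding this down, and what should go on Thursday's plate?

My best bet is cell density. C2C12s transfect best while dividing quickly, and 80% is late for them, so aim for 50 to 60%. Next is too little lipid, since 2 µL per µg is at the low end. The construct may also read low, especially if it is large or its GFP follows an IRES. Finally, that unnumbered vial may be old or previously overgrown, so thaw a documented low-passage stock now if you can.

On Wednesday, seed six wells at your usual density and six at half. On Thursday, give each density 1 µg of your plasmid with 2, 3 or 4 µL Lipofectamine, 1 µg of a known good GFP plasmid with 2 or 4 µL, and one untransfected well. Ideally, pick a control with the same GFP as yours, since a brighter one such as pmaxGFP can score more positives from equal delivery. Make complexes in Opti-MEM, leave out antibiotics, and run flow at 24 hours with a viability dye.

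If both plasmids improve with lower density or more lipid, take the best condition. If only the control approaches 45%, suspect your construct or prep, so check the map, make endotoxin-free DNA and try reading at 48 hours. If your green cells merge into the negative peak, you may be undercounting them. If both plasmids stay low, replace the cells and try a fresh tube of lipid.

Should you remain below a third, transfect freshly trypsinized cells in suspension, or make a selected pool, which also maintains expression better through differentiation.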